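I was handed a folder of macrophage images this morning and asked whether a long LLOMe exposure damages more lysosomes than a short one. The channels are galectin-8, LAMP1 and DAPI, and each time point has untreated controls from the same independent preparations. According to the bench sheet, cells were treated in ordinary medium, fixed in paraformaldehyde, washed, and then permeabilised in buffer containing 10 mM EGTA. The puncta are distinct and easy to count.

A hurried total of spots per field would confuse cell density and background puncta with injury, so I need counts per cell and matched controls.

The EGTA makes me pause over the marker. Galectin-8 recruitment in living cells can depend on local Ca²⁺ leakage, and loading a fast chelator such as BAPTA-AM can remove the signal while membranes remain broken. In that kind of experiment I would compare damage with galectin-3 and treat galectin-8 as a separate response.

Here, though, the cells first met EGTA after fixation. Galectin-8 had already reached the lysosomes and been crosslinked in place. Nobody manipulated calcium while recruitment was happening, so I can use this sensitive marker as usual.

I will apply the same detection settings throughout and count galectin-8-positive LAMP1 compartments per cell. If lysosome numbers change with exposure, I will use the positive fraction. Then I will subtract the matching untreated mean at each time and compare long with short exposure, paired by preparation. The images I already have are enough for the job.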